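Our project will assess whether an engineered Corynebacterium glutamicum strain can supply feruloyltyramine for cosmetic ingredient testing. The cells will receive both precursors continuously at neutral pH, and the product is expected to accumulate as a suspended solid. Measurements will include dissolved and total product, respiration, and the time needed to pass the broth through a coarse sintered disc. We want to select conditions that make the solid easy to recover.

Conventional practice would seed the culture and favor whichever condition minimizes supersaturation, but low supersaturation does not ensure a filterable solid. In E. coli broth, early seeding can promote clogging while leaving the titer unchanged and the initial respiration dip in place.

Our baseline will therefore be spontaneous nucleation, with the overshoot left alone and the broth filtered immediately after harvest. Conditions will be ranked by filtration time and recovered mass. Because the supporting evidence is sparse and comes from another host, we will verify filterability directly, trying seeds beside an unseeded control only if the baseline fails.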